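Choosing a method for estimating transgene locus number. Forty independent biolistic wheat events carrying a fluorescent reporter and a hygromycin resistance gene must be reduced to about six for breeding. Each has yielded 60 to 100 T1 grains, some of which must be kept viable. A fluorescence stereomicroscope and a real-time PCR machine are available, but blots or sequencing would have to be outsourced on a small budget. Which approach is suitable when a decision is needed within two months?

Score reporter segregation in the T1 grain of all forty events, then run qPCR on the best ten to twelve. Segregation estimates expressing loci almost for free, while qPCR estimates copies, which bombardment often packs into one locus.

1. In weeks 1 and 2, score every grain beside wild type. If intact grains are unclear, cut a sliver from the brush end and view the endosperm, keeping the viable embryo portion in a numbered well.

2. Test the counts against 3:1 for one locus and 15:1 for two unlinked loci, using an exact binomial test. With 80 grains, you expect 20 or 5 negatives respectively, which is usually easy to distinguish. Keep events that fit 3:1 and reject 15:1. Set aside those with excess negatives, which suggest silencing, chimerism or poor transmission.

3. In weeks 3 and 4, germinate about twelve bright and eight dark grains per shortlisted event, after three days moist at 4 °C. Check that each positive still fluoresces as a seedling, because bright endosperm can accompany a dark embryo, even with a constitutive promoter and a clean 3:1 ratio. Many events lose almost no positives, but a few lose all, so keep some events in reserve. Twelve grains will reliably catch only large losses. PCR all dark seedlings for both genes. A dark carrier suggests silencing or an additional inactive insertion.

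4. In weeks 5 and 6, run triplicate qPCR on the positives, using about 25 ng of DNA and assays with 90 to 110% efficiency. Normalise to a reference of known dosage, such as Pinb in bread wheat. With one locus, siblings should fall into two classes about twofold apart.

5. Choose six fertile events with clean segregation, steady expression in the tissue you need and the fewest copies. Pot up the higher dosage siblings, since these likely homozygotes can save you a generation, and confirm zygosity and expression in the T2.

If grain fluorescence is weak, score roots three to five days after germination. Hygromycin selection is a fallback if both tissues fail, but it needs a kill curve and sacrifices your nulls. Save outsourced Southern blots for the final two or three events, where undetected fragments matter most.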